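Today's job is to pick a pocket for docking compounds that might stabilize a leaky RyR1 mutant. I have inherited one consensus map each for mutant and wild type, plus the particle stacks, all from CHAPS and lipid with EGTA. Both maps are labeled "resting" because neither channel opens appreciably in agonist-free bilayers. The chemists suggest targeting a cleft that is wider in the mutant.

That cleft might simply widen whenever the channel opens. CHAPS with lipid can apparently open a sensitized mutant while wild type stays shut, though not every mutant behaves this way. I will request recordings of both with 2 mM ATP at 40 nM free calcium, since a much stronger mutant response would make an open majority plausible. After confirming matched preparation and processing, I will classify both stacks and assign states by inner helices and gate radius. I will call the pocket mutation-specific only if it differs between matching states. Without such a pair, docking waits.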